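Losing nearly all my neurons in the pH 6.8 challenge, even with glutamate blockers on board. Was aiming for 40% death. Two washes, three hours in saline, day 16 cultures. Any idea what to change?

Three hours in saline is probably too harsh for day 16 neurons, so I would cut it to one hour first. On one plate, compare 30, 60, 120 and 180 minutes at pH 6.8 and 7.4, include wash-only wells, and read death at 24 hours.

If the pH 7.4 wells also die, blame the saline or handling. Include 5 to 10 mM glucose unless deprivation is intended, 2 mM calcium and 1 mM magnesium. Match osmolality to your medium, since Neurobasal is well below most salines. Wash gently with warm solution, never let cells dry, and return them to their saved conditioned medium.

If only the acid wells die, measure their final pH. Bicarbonate-free HEPES saline acidifies in a CO2 incubator, so keep it in air at 37 °C. If pH holds, choose the time giving 40% death, or try pH 7.0 if the curve is too steep, though it may not be gentler.

Should short exposures still kill, check the blockers. Avoid DL-AP5, whose L-isomer potentiates the acid-sensing channel ASIC1a at this pH. Use 10 µM NBQX with 50 µM D-AP5, or with 10 µM MK-801 since released glutamate can outcompete AP5. Glutamate itself still potentiates ASIC1a, and blockers may increase its buildup during oxygen-glucose deprivation, so measure it in the saline. Rescue by 100 µM amiloride or 100 ng/mL psalmotoxin-1 would point toward acid-sensing channels.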